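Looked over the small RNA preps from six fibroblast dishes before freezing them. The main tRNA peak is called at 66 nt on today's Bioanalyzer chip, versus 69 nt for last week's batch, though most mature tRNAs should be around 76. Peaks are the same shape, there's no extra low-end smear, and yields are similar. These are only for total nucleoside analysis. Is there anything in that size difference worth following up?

No, I wouldn't follow that up. A 3 nt difference between chips is within ordinary Bioanalyzer sizing variation, and small changes in the ladder run, gel-dye mix or sample salt can account for it.

Reading below 76 nt is also unsurprising. The chip isn't fully denaturing, and folded, modified tRNAs don't migrate like the ladder, so the main peak often gets called in the 60s. Meaningful degradation would usually broaden the peak or add smaller fragments, and you see neither. Your analysis also digests everything to nucleosides, so apparent length has no bearing on the result.

Go ahead and freeze them at −80 °C. When you do the analysis, digest equal amounts from both batches together and normalize to the canonical nucleosides.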